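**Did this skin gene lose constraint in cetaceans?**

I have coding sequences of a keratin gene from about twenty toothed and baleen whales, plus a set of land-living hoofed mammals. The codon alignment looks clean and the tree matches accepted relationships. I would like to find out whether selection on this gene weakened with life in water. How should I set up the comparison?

Most people would label all cetaceans as test and run RELAX once. Treat that as provisional, because it imposes one intensity parameter, K, on everything. Toothed whales could drive significant intensification (K > 1) while baleen whales are relaxed (K < 1), or vice versa, despite sharing the ocean.

Add a run for each group, including its internal branches. Name the land mammals as reference both times, keep the other whales unlabelled, and correct for the extra tests. When the estimates fall on opposite sides of 1, report both and make no cetacean-wide claim.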